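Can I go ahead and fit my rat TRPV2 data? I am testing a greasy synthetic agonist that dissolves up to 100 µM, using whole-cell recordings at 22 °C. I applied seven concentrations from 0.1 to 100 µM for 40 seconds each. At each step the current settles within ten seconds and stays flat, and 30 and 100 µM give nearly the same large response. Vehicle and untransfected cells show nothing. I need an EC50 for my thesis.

Yes, an ordinary fit is appropriate. Trouble arises with this channel when a weak agonist, capped by its solubility, produces tiny currents that keep creeping upward for minutes. Readings then miss steady state, and the remedy is one agonist-free heat ramp to about 60 °C followed by dosing at a constant 42 °C.

Your currents settle within ten seconds of a 40-second application, so that problem is absent. Heating would stress the seal and change the state of the channel without solving anything. The agreement between your two highest doses also shows that solubility has not hidden the top of the curve.

Average the final few seconds of each step and subtract the pre-agonist baseline. For each cell, fit I = Imax/[1 + (EC50/c)^h], where Imax is the maximal current, c is concentration and h is the Hill coefficient. If you used voltage ramps, treat negative and positive potentials separately. Inspect the residuals, then summarize log EC50 across cells with a confidence interval. State the voltage and the 22 °C recording temperature beside the value.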